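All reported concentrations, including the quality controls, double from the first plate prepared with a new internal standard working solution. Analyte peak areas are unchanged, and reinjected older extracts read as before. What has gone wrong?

The new internal standard working solution is almost certainly half as strong as the old one. Halving its signal doubles every area ratio, while the unchanged analyte areas and older extracts clear the instrument. This also suggests you're using a stored curve or older calibrators, because calibrators spiked with the same solution would cancel the error.

A dilution slip is likeliest, such as the wrong pipette setting or flask. Next, check whether the stock came at a different concentration or was incompletely dissolved. Finally, the solution could be correct but dispensed at half the usual volume.

To tell these apart, dilute the old and new working solutions identically and inject each in triplicate. If the new one gives half the area, remake it from stock brought to room temperature and mixed well. If the remake is also low, suspect the stock. If old and new match, check the dispenser and spiking volume.

You can rescue the affected plates by reinjecting them with calibrators made using that same new solution, so don't discard it. Accept the results if the QCs pass. For exploratory work, a documented correction using the measured ratio between solutions is reasonable, but re-extract if spiking was inconsistent.

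In future, compare each new solution with the outgoing one before use, aiming for agreement within about 10%.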